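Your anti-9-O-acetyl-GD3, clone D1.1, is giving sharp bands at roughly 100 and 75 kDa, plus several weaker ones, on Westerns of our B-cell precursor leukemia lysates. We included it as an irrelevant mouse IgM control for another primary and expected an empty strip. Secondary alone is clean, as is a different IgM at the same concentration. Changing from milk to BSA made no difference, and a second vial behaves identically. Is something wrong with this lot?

The lot is probably fine. D1.1 binds glycoproteins as well as the ganglioside, and multiple bands, including ones near 100 and 75 kDa, are expected in precursor B leukemia lysates. Your controls also point to binding by D1.1 itself, so it is not an irrelevant antibody for these cells. The ganglioside runs near the dye front, but proteins can carry similar terminal sugars, and enough O-acetylation survives electrophoresis and transfer to be detected. The 100 kDa band probably contains sialylated nucleolin, while the identity of the 75 kDa band is less certain.

For your original experiment, replace D1.1 with the IgM that gave a clean strip, or a dedicated isotype control, matched to your primary's concentration. Another lot would probably give the same bands.

If you want to pursue the bands, do not assume that all are O-acetylated. Treat one PVDF strip with 0.1 M sodium hydroxide for 30 minutes at room temperature and another with PBS, then rinse, block and probe both. Check protein retention with an antibody to an ordinary protein. Selective loss of the bands after alkali supports O-acetyl dependence, which influenza C esterase treatment can confirm. Unchanged bands favor cross-reactivity unrelated to O-acetylation, such as with a peptide epitope.

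Size alone cannot identify nucleolin. You could immunoprecipitate it and blot with D1.1, avoiding prolonged heating and alkaline lysis buffers.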